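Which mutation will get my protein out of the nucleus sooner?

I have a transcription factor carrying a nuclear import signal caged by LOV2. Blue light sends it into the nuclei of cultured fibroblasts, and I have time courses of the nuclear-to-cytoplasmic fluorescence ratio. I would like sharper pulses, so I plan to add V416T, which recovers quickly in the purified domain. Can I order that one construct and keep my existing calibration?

Best answer: Order several candidates, and expect more nuclear protein in the dark. Mutations that change recovery, in either direction, often damage a fusion's switching, possibly because the same residues help hold the Jα helix folded. Your old baseline could disguise a partly open cage as a good light response.

Image each mutant beside the parent, with and without blue light, at the same temperature and time after transfection. Take the dark reading from a red tag so that imaging does not trigger the switch. Report that baseline separately from the light-induced change, and drop anything leaky or unresponsive.

Then time the survivors in the complete protein. A tenfold acceleration in purified LOV2 might shrink to twofold or less, and nuclear export may limit you further. Compare pulse periods of 10 and 60 seconds at 10–50% illumination. A faster switch should fall behind with long gaps and catch up with short ones, whereas a weakened construct stays behind.

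The evidence for leak comes from one recombinase fusion, and reports from different labs disagree. Your unlit wells will show whether it applies to an import signal.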